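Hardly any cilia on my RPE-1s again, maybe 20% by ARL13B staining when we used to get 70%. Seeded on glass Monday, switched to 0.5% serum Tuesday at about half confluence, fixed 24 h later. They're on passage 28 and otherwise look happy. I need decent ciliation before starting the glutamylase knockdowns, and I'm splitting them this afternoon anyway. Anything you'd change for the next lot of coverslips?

I'd seed denser and starve longer, because at half confluence many RPE-1s will still be cycling after 24 h. This afternoon, plate about 100,000 cells per well of a 24-well plate and let them reach 90–100% confluence. Wash twice with PBS to remove residual serum, then starve for 48 h.

Compare serum-free with 0.5% on parallel coverslips, and co-stain for acetylated tubulin in case the ARL13B staining has weakened.

Passage 28 alone wouldn't worry me, but since this keeps happening, save some spent medium today for a mycoplasma test. If that's positive, or ciliation stays below about 50%, thaw an earlier vial before starting the knockdowns.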